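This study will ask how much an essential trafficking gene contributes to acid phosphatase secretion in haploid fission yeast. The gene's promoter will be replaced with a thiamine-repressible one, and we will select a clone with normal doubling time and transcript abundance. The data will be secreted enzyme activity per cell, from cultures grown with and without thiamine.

We will first compare untreated secretion with wild type, because an existing defect would make the thiamine comparison understate the gene's contribution. Such a defect occurs, despite normal growth and transcript, with one essential Candida albicans gene; whether haploids behave similarly is not established.

We will therefore assay the parent, the clone, and the clone carrying a native-promoter copy, each with and without thiamine. A baseline matching the parent will serve as the control. An unrescued difference will prompt strain and construct checks. A rescued difference will count toward the gene's role, with untreated and repressed activities both reported against wild type.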